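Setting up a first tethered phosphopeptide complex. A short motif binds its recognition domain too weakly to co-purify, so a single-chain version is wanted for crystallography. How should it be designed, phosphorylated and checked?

I would fuse the motif to the domain terminus nearest the binding site through a flexible linker, co-express it with the kinase in E. coli, and verify the phosphorylation by mass spectrometry before setting trays.

For the design, start from a homologous complex or a predicted model.

- Trim disordered ends from the domain and put a TEV-cleavable His tag at the opposite end from the motif.
- Include about five or six native residues on each side of the phosphosite, keeping the kinase's recognition determinants. If binding needs a free C terminus, the motif must come last.
- Measure the route around the surface, allow about 3 Å per residue and add a few for slack. Try two or three glycine-rich linkers, typically 5, 10 and 15 residues.
- Keep serine and threonine out of the linker, using glycine and alanine instead, because the kinase may modify them too. In a 14-3-3 fusion with PKA, a linker phosphoserine just before the motif's arginines may even bind backwards in place of the intended site.
- Make an alanine mutant of the phosphosite as a control. Avoid aspartate or glutamate mimics, which often bind poorly.

Put the kinase on a compatible plasmid, using PKA if the motif suits it, and induce with about 0.2 mM IPTG overnight at 18 to 20 °C. Purify by nickel affinity, tag cleavage, shallow anion exchange and size exclusion. If the kinase is toxic or modification is incomplete, phosphorylate in vitro with about 1:50 kinase, 1 mM ATP and 10 mM magnesium chloride for one to three hours at 30 °C.

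Then check three things.

- Intact mass should show a single 80 Da addition, with MS/MS or the alanine mutant confirming its position.
- SEC-MALS should give the domain's usual oligomeric state. Larger species suggest motifs swapping between molecules, often because the linker is too short.
- A higher melting temperature than the unphosphorylated fusion is good evidence that the groove is occupied.

Screen at about 10 and 20 mg/mL, avoiding phosphate buffer, which competes for the site. If no kinase works, use genetically encoded phosphoserine for a serine site, or co-crystallize the free domain with 1 to 2 mM synthetic phosphopeptide, which is worth trying in parallel anyway.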